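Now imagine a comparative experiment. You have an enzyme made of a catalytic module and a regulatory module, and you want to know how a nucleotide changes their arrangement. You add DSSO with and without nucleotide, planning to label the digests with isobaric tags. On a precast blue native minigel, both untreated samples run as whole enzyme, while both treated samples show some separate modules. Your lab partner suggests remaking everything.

Before you agree, ask when those modules parted. DSSO-treated complexes can separate during electrophoresis while staying together in solution. We don't know how commonly, so check. Run each reaction and its untreated control through the same size-exclusion column, at similar concentrations in physiological buffer. If they elute alike, collect and digest. If extra peaks appear, save the resolved whole enzyme, and remake it only if too little remains. And if few links later connect the modules, remember that a small or lysine-free interface can give that result even when the chemistry worked.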